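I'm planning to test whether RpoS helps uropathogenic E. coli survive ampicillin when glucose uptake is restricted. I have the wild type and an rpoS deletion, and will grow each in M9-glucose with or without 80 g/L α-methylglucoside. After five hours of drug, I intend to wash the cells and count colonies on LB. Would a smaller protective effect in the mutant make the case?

Not from colonies alone, because much of the protection you are trying to explain may arise in the counting. There is a uropathogenic strain in which this additive improves survival only a fewfold by imaging, but several hundredfold on LB. Its plates read about 50-fold low without the additive and agree with imaging when it is present. If deleting rpoS changed plate recovery, you could mistake that for a change in protection.

Measure all four groups by most probable number, before and after ampicillin. Wash the cells and make triplicate tenfold series in 48-well plates, transferring 50 µL into 450 µL of each group's own medium minus the antibiotic. Minimize evaporation and start with an incubation of several hours plus 28 or so doublings, calculated for each group's growth rate. Then read the positive wells against an MPN table.

Expect about fivefold error, which could hide a fewfold effect. Put your effort into additional wells and independent cultures, add microfluidic imaging of regrowth if available, and judge RpoS on the liquid counts.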